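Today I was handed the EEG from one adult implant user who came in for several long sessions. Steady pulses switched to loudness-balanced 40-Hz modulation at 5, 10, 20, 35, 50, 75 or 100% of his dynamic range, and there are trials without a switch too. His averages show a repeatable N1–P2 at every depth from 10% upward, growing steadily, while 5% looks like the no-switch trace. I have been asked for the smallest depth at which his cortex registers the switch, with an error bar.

My first thought is a growth curve, so I should ask whether the data can support one. With implants they often cannot, because the change response tends to vanish below full depth even while modulation is encoded. If I had a lone peak at 100%, I would turn to the 40-Hz steady-state response and verify its phase delay. But he has responses at six depths, reaching down to 10%. The sparseness that ruins the fit is absent, so I will fit as usual.

1. I will remove the pulse artifacts before filtering, use Cz against the mastoid opposite his implant, and filter at 1–30 Hz. One rejection rule will apply to every condition.

2. I will cut epochs around the switch, correct the baseline and average equal numbers of trials per depth, so that the noise is comparable.

3. I will set N1 and P2 search windows wide enough to allow later peaks at shallow depths, then measure the peak-to-peak amplitude.

4. I need to know what noise alone would give. I will resample the no-switch trials, measure those averages in the same way, and use the 95th percentile as my criterion, c.

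5. I will fit amplitude = a + b·ln(depth) over the rising range and look at the residuals. If the shape is adequate, my threshold is exp[(c−a)/b].

6. For the error bar, I will bootstrap the trials 2,000 times, repeat the measurement and fit each time, and keep the middle 95% of the estimates.

7. I will compare the answer with the traces. It ought to fall around 5–10%, and a value far outside that range would make me question the curve's shape.

I will label the result as his cortical change-response threshold for this stimulus. It does not establish sustained envelope following or what he perceives, but it does answer the question I was given.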